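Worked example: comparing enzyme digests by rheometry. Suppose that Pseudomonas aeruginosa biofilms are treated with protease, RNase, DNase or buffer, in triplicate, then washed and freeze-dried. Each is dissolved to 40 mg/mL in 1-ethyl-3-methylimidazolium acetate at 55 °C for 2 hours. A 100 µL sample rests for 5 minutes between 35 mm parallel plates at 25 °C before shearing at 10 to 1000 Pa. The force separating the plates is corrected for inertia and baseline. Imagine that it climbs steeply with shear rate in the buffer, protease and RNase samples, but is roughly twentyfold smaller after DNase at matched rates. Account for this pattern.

A force pushing the plates apart tells me that the liquid develops normal stresses, as it does when long polymers are stretched by shear faster than they can relax. Before assigning that to a biofilm polymer, I should ask whether the ionic liquid could supply it. The solvent is viscous, but its small ions relax far too quickly to give appreciable elasticity at these rates. It is also present in the DNase sample, so any common solvent contribution can be at most about a twentieth of the large signal.

Next I wonder about loading. The volume implies a gap of roughly 0.1 mm, where alignment and edge forces matter, and this solvent absorbs moisture while it rests. But the geometry and timing are shared, inertia and baseline are corrected, and the comparison is at matched shear rates. I see no reason for those errors to single out the DNase samples by twentyfold.

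Could digestion and washing remove something besides DNA? Contaminating protease or RNase is a poor explanation, since deliberate treatment with either leaves the force intact. Cutting DNA could let associated polysaccharide wash away, but that material would have to carry nearly all the elasticity and be largely lost. With every sample made up to the same 40 mg/mL, and long DNA itself so effective at generating normal stress, direct cleavage is much the simpler explanation.

I therefore read the pattern as showing that high-molecular-weight extracellular DNA is the main source of elasticity in the dissolved biofilm. Shear stretches the chains, and tension along the circular streamlines squeezes the liquid inward and pushes the plates apart, increasingly so at higher rates. Buffer, protease and RNase leave those chains long. DNase produces short fragments that wash out or relax too quickly to sustain much tension, so the force collapses.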